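It is easy to blame surface tension for the vortices that appear when concentrated acid and base are fed into a shallow well to switch a surfactant on and off. Yet leave out a surfactant ingredient and the liquid still swirls. The feeds themselves stir it, possibly through buoyancy.

Similarly, when tiny lipid-protein disks carry a signaling protein to mouse blood progenitor cells, extra growth looks like the protein's work. But empty disks can also raise cell numbers, for unknown reasons, and a comparison with buffer hides their contribution.

In both cases, the means of supplying an ingredient produces an effect expected of the ingredient.

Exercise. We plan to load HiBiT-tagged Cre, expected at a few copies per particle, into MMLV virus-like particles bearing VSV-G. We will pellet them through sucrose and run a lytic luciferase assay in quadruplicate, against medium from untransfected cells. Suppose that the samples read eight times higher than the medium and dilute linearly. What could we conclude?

Solution. The blank lacks the vehicle as well as the tag, so anything the vehicle does will be credited to the tag. The particles correspond to the feeds and the disks, and light to swirling and growth.

Untagged MMLV/VSV-G particles do give light in this assay, which neither buffer nor untransfected medium reveals. Weak complementation of the luciferase by particle peptides is a possible, unproven cause. Background could supply the entire eightfold signal and still dilute linearly, so Cre has not yet been detected.

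Make about three independent preparations with untagged Cre, pelleted identically, and measure all particle inputs by p30 capsid ELISA. Read both types on one plate, subtract buffer, and then subtract the untagged signal scaled to the tagged particle input. Claim detection only if the remainder exceeds three standard deviations of the untagged preparations at that input.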